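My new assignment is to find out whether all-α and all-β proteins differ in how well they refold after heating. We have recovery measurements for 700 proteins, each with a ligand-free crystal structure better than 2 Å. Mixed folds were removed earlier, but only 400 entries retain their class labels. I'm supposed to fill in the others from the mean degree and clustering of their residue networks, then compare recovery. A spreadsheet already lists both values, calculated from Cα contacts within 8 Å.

The refolding comparison depends on those labels. At 8 Å the classes overlap heavily, so I would mislabel many proteins and could wash out a real difference. The main repair is the cutoff. Near 5.5 Å the classes pull apart, probably because contacts two and three residues along a helix complete triangles that are scarce in sheets. At 5.0 Å the graph is almost bare backbone, and the ordering can reverse.

Here is my order of work.

1. I'll split the labelled proteins by family and lock away a test portion.
2. I'll rebuild the networks from 5.0 to 8.5 Å, including sequence neighbours, with 0.1 Å spacing between 5 and 6 Å.
3. Each protein gets k = 2E/N, from its E links and N residues. It also gets C, the mean of 2t/[d(d−1)], where a residue has d neighbours sharing t links. Residues with fewer than two neighbours will count as zero.
4. I'll fit class against k and C by logistic regression at every cutoff, choose within the training portion, and note the width of the usable window.
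5. I'll measure each class's accuracy on the locked families, because scores from proteins used in tuning would flatter the model.
6. If the window proves too delicate, I'll switch to complete heavy-atom coordinates. Links will then be limited to consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain nitrogens and oxygens of oppositely charged pairs within 6.0 Å, and disulfide sulfurs within 2.2 Å. I'll make that choice on training data too, adjusting the hydrogen-bond limit first.
7. Only then will I label the remaining 300 and compare recovery, allowing for relatedness within families.

Finally, I'll repeat the comparison with just the original 400, to see whether the conclusion leans on my assignments.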